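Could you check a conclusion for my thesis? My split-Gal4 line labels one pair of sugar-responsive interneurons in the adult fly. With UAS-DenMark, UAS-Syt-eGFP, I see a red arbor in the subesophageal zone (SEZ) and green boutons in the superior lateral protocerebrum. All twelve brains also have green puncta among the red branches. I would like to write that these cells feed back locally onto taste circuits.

Leave the feedback claim out until you have seen the reporter without a driver. This stock can stain the SEZ green aberrantly, apparently regardless of Gal4. All twelve brains carry it, so they would share the error however specific your line is. Support for this artifact is limited to one laboratory's qualitative observation, which makes your own test decisive.

Cross the stock to flies lacking Gal4, and process the offspring beside fresh experimental brains under identical staining and confocal settings. Separately, map your pair with a membrane marker. Keep only puncta that track its branches in single sections and stand clearly above the variation among controls. Judge the protocerebral boutons the same way. Blank controls remove this worry, while an unclear result calls for tagged Bruchpilot-short, also tested without a driver.

Meanwhile, write: "Labeling suggests input in the SEZ and output in the protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly." Local feedback remains possible, but unproven.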